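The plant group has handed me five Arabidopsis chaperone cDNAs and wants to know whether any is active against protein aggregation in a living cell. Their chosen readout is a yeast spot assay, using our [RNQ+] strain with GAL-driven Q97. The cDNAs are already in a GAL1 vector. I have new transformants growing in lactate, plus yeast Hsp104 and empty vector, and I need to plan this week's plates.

Each spot records a race, since galactose starts chaperone and Q97 together and aggregation takes only hours. Plated directly, even an active chaperone might leave mere specks of growth, probably where Rnq1 seeds dwindled.

I'll therefore move half of each culture into selective 2% galactose overnight, then spot both halves at matched densities. Even growth after preinduction, beyond the preinduced vector, will be my main criterion. I'll also tally direct-plate colonies against vector, because a recurring excess suggests activity. I can't assume this carries over to plant proteins, so I'll compare both routes throughout.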